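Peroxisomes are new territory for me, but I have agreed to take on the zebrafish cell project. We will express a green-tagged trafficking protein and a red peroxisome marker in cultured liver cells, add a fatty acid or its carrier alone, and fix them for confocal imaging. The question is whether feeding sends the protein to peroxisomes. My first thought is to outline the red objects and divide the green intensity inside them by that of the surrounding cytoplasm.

That ratio assumes the protein lands within my outlines. If it collects just outside them, the numerator gains nothing while the denominator grows, and I would record a decrease for protein that had moved closer. Pixel overlap would give it no credit either. Overexpressed Ral proteins gather beside mitochondria in CCCP-treated human cells, so for fish peroxisomes I will treat adjacent signal as a possibility to look for.

The most important job therefore comes before any scoring. I will examine images from each condition and draw lines through peroxisomes and the nearby green signal, plotting both intensities along each line. Where the peaks coincide, overlap is appropriate. Where they are offset, I need proximity, whatever is causing the offset. Seeing dots or rings will not settle this, since a ring can lie on the mask or outside it.

For the proximity calculation, my steps will be these.

1. I will median-filter each channel to suppress noise, top-hat-filter it to remove broad background, and threshold it into a binary mask.
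2. I will average the masks, so that pixels are 1 where both are present, 0.5 where only one is, and 0 elsewhere.
3. I will move a window across this image, trying 64 × 64 pixels first.
4. In each window, I will multiply the mean of the nonzero pixels by the smaller of the green-to-red and red-to-green mask ratios. A window lacking either colour scores zero.
5. I will average the nonzero window scores to get one value per image.

Fields will be chosen at random from independent experiments, and the carrier-only cells will get the same metric as the fed cells.

I will draw the profiles on the first set of coverslips. If green peaks sit beside red ones, I will replace my intensity ratio with this index and report any rise as relocalization near peroxisomes.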